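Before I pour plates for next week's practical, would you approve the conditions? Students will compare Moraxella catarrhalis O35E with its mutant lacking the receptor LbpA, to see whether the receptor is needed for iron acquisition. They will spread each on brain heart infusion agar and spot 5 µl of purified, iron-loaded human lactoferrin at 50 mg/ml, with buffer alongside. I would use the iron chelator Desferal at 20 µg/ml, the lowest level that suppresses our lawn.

Those conditions are fine. Choosing the chelator level by lawn suppression misleads when O35E is given human transferrin on this agar, because cells without the transferrin receptor TbpA still grow like wild type at 20 µg/ml. Your students will be spotting lactoferrin, and in this same system the LbpA mutant already fails at 20 µg/ml. The comparison therefore shows the receptor requirement as intended.

Pour the plates as planned, incubate them overnight at 37°C with 5% CO2, and have the class compare the two strains' growth at the lactoferrin spots.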